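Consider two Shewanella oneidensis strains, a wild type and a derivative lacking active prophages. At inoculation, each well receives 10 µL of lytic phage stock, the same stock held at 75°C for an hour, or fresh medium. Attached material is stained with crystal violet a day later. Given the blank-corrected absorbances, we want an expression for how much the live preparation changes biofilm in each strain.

The hour at 75°C destroys infectivity but leaves lysate material in the tube, and heated stock can increase biofilm with or without active prophages. It therefore needs its own term.

For one strain in one experiment, let U be the mean absorbance with fresh medium. Suppose live stock multiplies biomass by a, and heated stock multiplies it by b. With staining proportional to biomass, their readings are P = aU and H = bU.

The seemingly well-matched ratio is then P/H = a/b, which recovers a only if b = 1. When b exceeds one, stimulation shrinks and removal grows. When b > a > 1, a true increase appears as a loss. We cannot argue that b cancels a component of a, because nothing establishes that unheated stock shares the effect.

Solving directly gives a = P/U and b = H/U. Thus, divide by each strain's equal-volume medium wells, and report 100 × (a − 1) and 100 × (b − 1) as separate treatment effects.

Experience varies between laboratories, and b need not exceed one everywhere. Estimate it for both strains across independent experiments.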